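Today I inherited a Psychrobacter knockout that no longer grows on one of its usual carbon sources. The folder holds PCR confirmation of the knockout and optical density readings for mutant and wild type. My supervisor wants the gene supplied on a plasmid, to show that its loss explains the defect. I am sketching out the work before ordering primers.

The routine approach is to clone straight into broad-host-range pBBR1MCS-2, but Psychrobacter may not replicate it, and then no mating protocol will help. A replication region from one of the genus's own plasmids can make it usable. With nothing validated in this knockout, I should therefore choose a shuttle containing such a region. Plain pBBR1 does support complementation in at least one strain, and reports conflict, so I'll mate both vectors empty, side by side. Colonies with only the shuttle would implicate replication. I'll clone once a backbone proves intact and stable in this recipient.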